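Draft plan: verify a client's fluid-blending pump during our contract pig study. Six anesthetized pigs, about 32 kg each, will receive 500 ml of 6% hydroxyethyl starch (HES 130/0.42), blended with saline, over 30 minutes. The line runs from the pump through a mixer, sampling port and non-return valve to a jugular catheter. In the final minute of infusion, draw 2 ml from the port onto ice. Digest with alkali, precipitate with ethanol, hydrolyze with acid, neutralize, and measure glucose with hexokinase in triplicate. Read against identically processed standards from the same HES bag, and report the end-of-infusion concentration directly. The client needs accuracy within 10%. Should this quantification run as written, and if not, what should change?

The starch leaves the bag, meets saline, passes through the mixer and reaches our port before it ever enters a pig. That order matters, because blood would bring amylase, glucose and dilution. The non-return valve lies between the port and the catheter, and we sample during forward flow, so we should be collecting only infusate.

Could the draw itself misrepresent the blend? At about 17 ml per minute or more, 2 ml is at most seven seconds of flow, and by the final minute the priming fluid has long since cleared the line. We are downstream of the mixer, so the streams should be combined. One sample cannot describe the whole half hour, but we are only reporting the end-of-infusion concentration. On ice, in saline, the starch has nothing to degrade it appreciably.

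Alkali digestion and ethanol precipitation come next, and here we could lose material, since shorter chains may stay in the discarded supernatant. That would bite if the sample had been cleaved in the circulation while the standards remained intact. Ours have the same size distribution, come from the same bag and go through the same steps, so they should lose the same fraction.

Acid hydrolysis then releases both glucose and hydroxyethylated glucose, and the hexokinase assay essentially counts only the former. Against plain glucose standards we would read substantially low. Against the same HES, the uncounted share is identical and cancels, as do consistent hydrolysis and neutralization losses. There is ample material to measure, and ordinary handling scatter, averaged over triplicates, should amount to a few percent.

We should run the quantification as written and report the concentration directly. I'm confident that, with blood-free samples and identically processed standards from the same bag, it can meet the client's 10% requirement.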